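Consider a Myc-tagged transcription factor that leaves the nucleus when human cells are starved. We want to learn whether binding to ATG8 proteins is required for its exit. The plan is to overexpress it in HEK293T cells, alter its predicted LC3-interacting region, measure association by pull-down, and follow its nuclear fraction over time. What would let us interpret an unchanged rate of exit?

Exit is measured in a cell that can make six ATG8 paralogs, whereas each pull-down reports on one. Unchanged exit therefore argues against a need for binding only if all the factor's ATG8 interactions have been greatly weakened.

LC3B alone cannot establish this. In overexpressed LMX1B, alanines at the aromatic position, 0, and at +3 weaken LC3B binding, yet function and binding to four paralogs stay near normal. Removing −1 through +8 weakens all six. We cannot predict which pattern our factor will show, so we build both mutants and measure every pairing, using GFP-tagged paralogs with GFP alone, p62 and 5% inputs as controls.

Band strength also reflects expression and bait capture. We therefore calculate bound signal / (input × recovered bait), divide by the wild-type value, and repeat. Because one surviving partner might suffice, the largest ratio among the paralogs that wild type binds decides the matter.

If that ratio stays high for both mutants, we seek another site. Otherwise we confirm normal abundance and starting localization, and time nuclear exit with the qualifying mutant, choosing the alanines when both qualify.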